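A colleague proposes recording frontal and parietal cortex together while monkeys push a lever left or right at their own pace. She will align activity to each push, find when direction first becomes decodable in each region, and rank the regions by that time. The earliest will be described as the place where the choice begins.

Signals that forget their state slowly can stay separable further back from an action. In random walks, this happens without any ability to forecast, though nobody knows how much it shapes cortical rankings. Her earliest region might simply be the slowest.

For each region, she should decode the next push from evenly spaced, past-only windows, scoring held-out blocks without regard to push time. She should also compare relaxation times, estimated from transitions between rapidly sampled, clustered activity states. Only regions beating a no-signal baseline should be called predictive. For the rest, she should report classification and drop the decision-order claim.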